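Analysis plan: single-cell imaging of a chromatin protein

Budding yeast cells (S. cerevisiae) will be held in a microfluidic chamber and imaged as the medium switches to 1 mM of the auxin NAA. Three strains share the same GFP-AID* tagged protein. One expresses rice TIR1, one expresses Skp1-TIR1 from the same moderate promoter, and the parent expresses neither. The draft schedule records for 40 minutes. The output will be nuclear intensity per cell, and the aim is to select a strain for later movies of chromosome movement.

Recording will be extended to three hours, with frames every three minutes initially. Although tethering Skp1 might be expected to aid ligase assembly, it can weaken degradation in this species. Plain TIR1 may clear a nuclear protein in tens of minutes while the fusion needs a couple of hours, so a short movie could misclassify a working fusion as inactive.

Two outcomes will be reported, using background-subtracted intensity F.

The first is loss before auxin, calculated as 1 − F(receptor)/F(parent). We anticipate up to roughly a third with plain TIR1 and little with the fusion. Normalizing each cell to its first frame would hide this difference.

The second is the time for F(t)/F(0) to fall below 0.1. The parent will receive identical NAA and illumination to reveal bleaching and other losses unrelated to the receptor.

We will select the strain with the least basal loss that clears within the time the later movies allow. Because the expected ranking has only narrow reporter support, our own curves, from independent cultures, will decide.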